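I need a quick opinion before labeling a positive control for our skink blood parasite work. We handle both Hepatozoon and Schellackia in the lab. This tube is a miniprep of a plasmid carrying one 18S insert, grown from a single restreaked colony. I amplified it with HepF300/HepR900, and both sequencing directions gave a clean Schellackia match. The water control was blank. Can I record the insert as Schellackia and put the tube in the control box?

Yes, you can. A clean Schellackia read from these primers is ambiguous when the template is an animal's DNA, because Schellackia can amplify preferentially and hide accompanying Hepatozoon. Your template is a purified clone with one insert, so there is no second parasite sequence to be outcompeted. The read identifies that insert, and no hemogregarine-specific retest is needed. Align the two reads, save the consensus with the clone number, and label the tube as your Schellackia 18S control.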